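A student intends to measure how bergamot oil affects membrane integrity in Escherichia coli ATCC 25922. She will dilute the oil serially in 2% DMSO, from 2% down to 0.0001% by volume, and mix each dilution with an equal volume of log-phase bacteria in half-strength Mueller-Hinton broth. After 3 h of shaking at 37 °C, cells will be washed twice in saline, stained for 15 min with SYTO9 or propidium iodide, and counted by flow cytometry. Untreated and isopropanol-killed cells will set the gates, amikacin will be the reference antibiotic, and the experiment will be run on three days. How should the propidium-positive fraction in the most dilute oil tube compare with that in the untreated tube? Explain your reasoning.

The propidium-positive fraction in the most dilute oil tube should be essentially the same as in the untreated tube. Both should be low, probably a few percent or less, and far below the isopropanol-killed control.

Propidium iodide enters cells only when their membranes are compromised, and healthy log-phase E. coli largely exclude it. Mixing with an equal volume of culture halves the lowest oil concentration to 0.00005% by volume, or roughly 0.4 µg/mL. Essential oil components damage membranes by accumulating in the lipid bilayer, which generally takes concentrations of hundreds to thousands of micrograms per millilitre. The lowest dose is hundreds of times below that range or more, and the outer membrane of E. coli further restricts entry of hydrophobic compounds.

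One might wonder whether the DMSO could raise the count, since it stays constant as the oil is diluted and may be absent from the untreated tube. However, its final concentration is only 1%, which E. coli tolerates well over three hours. Appreciable membrane damage would require many times that amount. The two saline washes also remove nearly all of it before the dye is added, so it has little opportunity to alter staining. The solvent is therefore no reason to expect a difference between these tubes.

The bacteria in both tubes should keep growing during the incubation and then undergo the same washing and staining. Their small propidium-positive populations will reflect the occasional naturally dead cell and minor handling damage. Across the three days, any difference between them should lie within ordinary replicate variation. If bergamot oil does permeabilise this strain, the increase will appear towards the concentrated end of the series, with the most dilute tube lying on the baseline of the dose-response curve.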